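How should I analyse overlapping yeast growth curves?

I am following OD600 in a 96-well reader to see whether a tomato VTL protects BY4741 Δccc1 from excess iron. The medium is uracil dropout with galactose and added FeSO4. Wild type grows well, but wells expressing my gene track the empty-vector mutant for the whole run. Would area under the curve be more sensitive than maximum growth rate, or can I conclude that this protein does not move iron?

Move the plasmid into DY150 Δccc1 and repeat the run before interpreting those curves. Plant VTLs can improve iron tolerance in this W303 derivative while giving no visible benefit in BY4741. Your reader depends on growth rescue just as a spot test does, so neither a new summary statistic nor more wells can recover a benefit that the host does not show.

Use DY150 throughout: the parent with empty vector, and the mutant with empty vector, Arabidopsis VIT1 or your gene. Ideally, include a VTL known to rescue, as VIT1 may work where weaker proteins go undetected. Grow each with and without added iron, titrating until the controls separate, since an agar dose may not suit liquid. Then look for any reproducible gain over the empty-vector mutant.

Support for this strain preference is limited, so keep your BY4741 transformants in the run to see whether it matters for your protein. For now, call your result inconclusive. If the curves also overlap in DY150, reduce the iron and check protein levels and localisation.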